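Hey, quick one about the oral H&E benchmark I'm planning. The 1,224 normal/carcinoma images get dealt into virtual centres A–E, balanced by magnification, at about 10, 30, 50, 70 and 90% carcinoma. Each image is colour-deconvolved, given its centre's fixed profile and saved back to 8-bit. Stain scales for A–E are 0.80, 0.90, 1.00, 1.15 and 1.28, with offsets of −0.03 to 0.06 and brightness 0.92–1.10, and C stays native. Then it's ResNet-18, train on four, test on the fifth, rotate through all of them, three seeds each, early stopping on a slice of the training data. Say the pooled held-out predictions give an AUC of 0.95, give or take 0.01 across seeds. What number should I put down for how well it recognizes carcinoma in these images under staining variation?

Your stain scale and carcinoma fraction rise together from A to E, so recolouring makes colour predict the label, even though both classes get the same treatment within a centre. Holding a centre out doesn't remove this, because the other four teach a trend that the fifth follows. Early stopping and all three seeds reward the same shortcut.

The effect could be large. With equal-sized centres, a score based only on centre profile would give a pooled AUC of about 0.82 while scoring 0.50 within every centre. About 86% of the carcinoma–normal pairs in your pooled AUC cross centres. Native stain variation will blur the cue, but a 1.6-fold range should be learnable. As a rough illustration, a within-centre AUC near 0.91 plus this cue could produce your 0.95.

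I wouldn't put down 0.95 as recognition under staining variation. It's probably inflated, and the right number can't be recovered from it alone. Calculate AUC within each held-out centre from the same predictions and report all five with their mean. Since you're still planning, give every centre the same carcinoma fraction, or render each held-out image under all five profiles, and compare against the same splits without recolouring.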